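A cell biologist naturally assumes that a labelling antibody just marks where secretion happens. But in endothelial cells, antibody against von Willebrand factor traps that cargo as it exits. Add an actin-disrupting drug, and granules fuse with one another far more often. The drug gets the credit for something it couldn't do alone. A label present while cells work can join in.

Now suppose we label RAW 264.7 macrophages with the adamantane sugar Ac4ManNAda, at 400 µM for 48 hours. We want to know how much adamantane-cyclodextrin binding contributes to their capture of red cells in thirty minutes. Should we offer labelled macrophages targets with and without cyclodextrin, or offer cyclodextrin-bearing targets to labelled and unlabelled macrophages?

Notice that these cells have two days to respond to their label. Adamantane is our antibody, and binding, like the drug, stands to collect too much credit.

There is one difference: this label needs no accomplice. With no cyclodextrin present, CD11b rises, and CD86 and F-actin reach roughly lipopolysaccharide-induced levels, without nitric oxide. Soluble adamantanes partly copy that activation, and the sugar ManNAc doesn't, so the cage is the likely cause.

Take the first design, then, where all macrophages start equally activated. Add targets preblocked with amantadine, which should lose much of their advantage. To assess activation separately, offer unmodified targets to macrophages pretreated with vehicle, full reagent, amantadine up to 800 µM, or 2 mM ManNAc.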